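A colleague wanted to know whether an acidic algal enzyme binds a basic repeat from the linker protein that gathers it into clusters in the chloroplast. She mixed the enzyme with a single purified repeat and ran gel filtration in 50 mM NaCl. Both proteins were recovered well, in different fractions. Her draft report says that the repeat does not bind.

The conclusion is premature. Enough salt to give good recovery can also erase a charge-driven contact, which might hold at 5 mM NaCl yet mostly fail at 10 mM. That boundary is poorly established, so she should titrate upward from 5 mM.

She should equilibrate proteins and column in 20 mM HEPES, 5 mM NaCl, pH 7.2, exclude precipitation, and compare gel fractions from mixed and individual injections. Adsorption of free repeat is an acceptable price. Any co-elution then needs column-free confirmation, such as thermophoresis in equally dilute buffer, because these conditions also favor spurious association.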